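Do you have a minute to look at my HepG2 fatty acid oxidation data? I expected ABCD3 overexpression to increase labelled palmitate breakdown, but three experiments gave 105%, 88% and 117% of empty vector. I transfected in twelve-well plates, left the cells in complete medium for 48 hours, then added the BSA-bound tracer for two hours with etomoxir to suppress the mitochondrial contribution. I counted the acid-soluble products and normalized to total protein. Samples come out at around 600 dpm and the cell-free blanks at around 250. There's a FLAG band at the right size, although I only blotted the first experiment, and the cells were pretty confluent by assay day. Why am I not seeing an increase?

Most likely the assay can't yet detect the increase. You have only 350 dpm above blank, some probably from residual mitochondrial oxidation, and palmitate is mainly a mitochondrial substrate. HepG2 also transfect poorly: a 50% increase in 20% of cells gives just 10% overall, well within your scatter. A FLAG band doesn't tell you how many cells express it.

First, test the assay on untransfected cells with and without etomoxir, plus etomoxir with the ACOX1 inhibitor 10,12-tricosadiynoic acid. If the inhibitor removes few counts, you have little demonstrable peroxisomal signal. Use six-well plates, label for four to six hours and raise the specific activity, aiming for at least five times blank. Lower the blank with fresh tracer, extra BSA during acid precipitation and a second spin.

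Then repeat in triplicate, seeding to reach about 80% confluence on assay day. Blot every experiment and stain a parallel well for FLAG and PEX14 to check efficiency and targeting. If fewer than about a third are positive, try reverse transfection or a lentiviral pool. If available, use labelled pristanic acid or a long-chain dicarboxylic acid, which depend more on ABCD3.

If it stays flat, transport may simply not be limiting, since HepG2 already have plenty of ABCD3. Knockout and rescue would then be the better test.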